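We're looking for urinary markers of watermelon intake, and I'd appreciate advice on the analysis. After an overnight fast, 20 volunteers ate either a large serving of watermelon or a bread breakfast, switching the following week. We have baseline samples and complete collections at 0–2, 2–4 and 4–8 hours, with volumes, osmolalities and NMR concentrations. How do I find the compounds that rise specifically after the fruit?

Watermelon delivers plenty of water, so anything that reads the same regardless of dilution will look like a fruit marker once divided by osmolality. Work through the raw data in this order.

1. Check that the fitted peaks are real in your most dilute samples. Count results below the quantification limit for every breakfast and interval, because concentrated fasting urine flatters detection. Omit comparisons where a compound is largely unmeasurable.

2. Keep and mark the occasional low value. Use a censored model for nondetects, as a plugged-in constant would become another false marker.

3. Plot concentration against osmolality on log scales, looking for slopes near one. Include plots within breakfast and interval, since a real fruit marker may climb just as urine dilutes. There is no proven cutoff, so take account of error bars and assay precision.

4. List compounds with narrow ranges and near-zero slopes, and assess them undivided. For those that track dilution, model log(concentration/osmolality).

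5. Look again at candidates whose curves match 1/osmolality. Multiply concentration by collected volume and compare the same intervals between breakfasts to see whether more was actually excreted.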